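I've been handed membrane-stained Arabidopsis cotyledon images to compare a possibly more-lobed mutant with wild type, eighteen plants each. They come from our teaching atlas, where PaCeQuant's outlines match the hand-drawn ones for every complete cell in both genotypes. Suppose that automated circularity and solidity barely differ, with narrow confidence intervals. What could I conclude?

Software stands between the tissue and my numbers, and a step that omits a distinctive subset can erase a difference. Migration assays, for instance, overlook cells that cross a membrane and then detach. With pavement cells, automation can make a more-lobed mutant seem normal, probably by overlooking its largest, most convoluted cells.

That requires cells to be missing or wrongly outlined. In these very images, every complete cell has an outline matching the hand-drawn one, whatever its shape or genotype. Tracing a fresh sample would only measure the same boundaries again.

I'll use the automated values and calculate genotype differences with plants as replicates. If the intervals exclude the smallest change I'd consider meaningful, chosen beforehand, I'll conclude that lobing by these measures is essentially unchanged in these cotyledons.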